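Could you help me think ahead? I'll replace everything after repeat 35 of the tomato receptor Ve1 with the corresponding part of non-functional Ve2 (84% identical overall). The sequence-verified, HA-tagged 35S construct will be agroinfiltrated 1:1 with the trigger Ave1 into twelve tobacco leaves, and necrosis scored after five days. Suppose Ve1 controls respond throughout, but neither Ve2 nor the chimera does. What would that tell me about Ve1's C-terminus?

Domain swapping works best between proteins that share a fold and align well, so that exchanged pieces meet compatible neighbours. Ve1 and Ve2 fit that description. They are 84% identical, and leucine-rich repeats are modular, with conserved framework residues forming most of the contacts between successive repeats. A junction at corresponding positions should preserve that register.

The main risk is that the chimera is nevertheless degraded or retained inside the cell, since a missing receptor and a non-signalling one both leave a healthy patch. Under 35S expression, a modest drop in abundance would more likely give weaker or patchier necrosis than none in twelve responsive leaves. The loss would have to be severe, which is possible but is the less likely outcome of a single exchange between such close relatives. The HA tag allows a direct check by immunoblot alongside Ve1, preferably about two days after infiltration without Ave1, although accumulation alone does not prove delivery to the surface.

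Poor infiltration or inactive Ave1 is a much weaker explanation, because the Ve1 controls responded throughout, and sequencing excludes a cloning error.

The result would indicate that the region after repeat 35 contains something Ve1 needs for Ave1-triggered cell death that the corresponding Ve2 region cannot supply. That region includes the last repeats, the extracellular juxtamembrane segment, the transmembrane helix and the cytoplasmic tail, so the requirement could not be assigned to the tail alone or specifically to signalling. The likeliest reading is a receptor that is made but inactive, which the blot should confirm before it is described that way. The reciprocal swap would test whether Ve1's C-terminus is also sufficient to make Ve2 functional.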